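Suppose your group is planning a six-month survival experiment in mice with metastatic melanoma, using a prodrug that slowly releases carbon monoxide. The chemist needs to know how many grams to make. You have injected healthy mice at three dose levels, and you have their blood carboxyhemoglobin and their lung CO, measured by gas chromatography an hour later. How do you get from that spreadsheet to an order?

The order depends on dose and schedule, and that spreadsheet cannot settle either. Lungs already contain plenty of their own CO, so a working dose can vanish into the variation between animals. Demand a rise, and you may discard that dose or give too much. Order enough for a short melanoma pilot first. Compare each regimen with its CO-depleted product, imaging weekly. Decide beforehand to take the lowest tolerated dose that slows growth usefully, with a 95% confidence interval excluding no effect. Then calculate your grams from that regimen.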